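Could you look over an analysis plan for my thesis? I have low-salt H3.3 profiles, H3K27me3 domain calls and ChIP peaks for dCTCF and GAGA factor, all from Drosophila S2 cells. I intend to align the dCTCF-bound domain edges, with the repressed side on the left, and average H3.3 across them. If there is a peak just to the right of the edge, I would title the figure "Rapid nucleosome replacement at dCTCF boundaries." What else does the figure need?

It needs a measurement of replacement. At these boundaries in S2 cells, average low-salt H3.3 peaks just on the active side, exactly where metabolic labeling of new histones (CATCH-IT) drops below neighboring chromatin. Several other boundary classes do the same, whereas both signals rise at GAGA factor sites. H3.3 abundance depends on both deposition and removal, so it is not a rate.

Obtain CATCH-IT and nucleosome density profiles from S2 cells. Group the edges by the proteins bound within 1 kb, keeping GAGA factor edges separate so that pooling does not hide opposite behaviors. For each group, plot average H3.3, labeling and density across the edge and both flanks. Wherever H3.3 rises and labeling does not, draw no turnover conclusion from H3.3.

Expect a labeling dip in your dCTCF panel. That position is also depleted of nucleosomes, which could lower the signal, so the dip does not establish that each nucleosome is replaced more slowly.

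Title the figure "H3.3 enrichment at dCTCF boundaries," and put labeling and density directly beneath the H3.3 curve.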